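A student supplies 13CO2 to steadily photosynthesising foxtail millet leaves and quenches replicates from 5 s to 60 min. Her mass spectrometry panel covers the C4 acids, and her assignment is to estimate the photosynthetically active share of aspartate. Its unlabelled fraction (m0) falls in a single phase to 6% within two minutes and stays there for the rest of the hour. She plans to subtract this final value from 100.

**1. When does subtracting a plateau overstate an active pool?**

It does so when material outside photosynthesis also labels before the plateau is read. This probably happens with leaf malate, whose plateau is therefore an upper bound. For malate, one regresses its m0 percentage on that of aspartate across individual 0–20 s samples and takes 100 minus the intercept.

**2. Does that concern affect her assignment?**

No. She is measuring aspartate, nearly all of which is photosynthetically active. Her curve agrees, showing one rapid fall and no further decline over minutes. There is no slow component to separate out, so her plan is sound.

**3. What should she report?**

She should report 100 − 6 = 94% active, with a confidence interval from her replicates, and multiply total aspartate by 0.94 for the amount. Labelling patterns vary between laboratories, so she should inspect the curve again under any new condition. If she later analyses malate, she should compare its plateau and regression estimates in her own samples.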